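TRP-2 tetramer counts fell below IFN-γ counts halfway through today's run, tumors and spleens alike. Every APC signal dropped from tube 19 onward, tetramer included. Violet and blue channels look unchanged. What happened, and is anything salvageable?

Most likely the red laser lost power or its timing drifted at tube 19. That would dim every APC signal while sparing violet and blue, and push tetramer-positive cells under the gate.

Keep the remaining samples cold and dark, and run QC beads before restarting or recalibrating anything. Also plot APC against time around tubes 18 and 19, and rerun an early tube if any is left.

- If the beads are dim in all red detectors, suspect the laser or its delay. Check the sheath level, purge bubbles, prime, and rerun the delay calibration, since a pressure change can make pulses miss their timing window. If the signal stays low, it needs the facility or an engineer.
- If only the APC detector is low, compare its voltage and the compensation in files 18 and 19, then check the filter. Compensation errors can be corrected in software.
- If beads and the early tube both look normal, rerun a late tube. Recovery means a transient instrument fault. If it is still dim, look for a staining difference starting at 19, such as a new master mix, plate or fixation time, and restain spare cells.

Tubes 1 to 18 should be fine if their time plots are stable. From 19 onward, violet and blue measurements, including IFN-γ if it is on those lasers, are usable provided their parent gates use no red channels, including the viability dye. Check compensation where red-excited dyes are involved.

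The best rescue is to reacquire leftovers today on the repaired instrument or another one, with fresh compensation controls and a few early tubes for comparison. Otherwise, fix in 1 to 2% formaldehyde for 15 to 20 minutes if not already fixed, wash, and run tomorrow.

If nothing is left, regate only where the tetramer population remains clearly separate, and flag those values. Where it merges with the negatives, report it as missing, because rescaling cannot restore separation. Check whether the cutoff also divides your treatment groups, as that could mimic a treatment effect.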